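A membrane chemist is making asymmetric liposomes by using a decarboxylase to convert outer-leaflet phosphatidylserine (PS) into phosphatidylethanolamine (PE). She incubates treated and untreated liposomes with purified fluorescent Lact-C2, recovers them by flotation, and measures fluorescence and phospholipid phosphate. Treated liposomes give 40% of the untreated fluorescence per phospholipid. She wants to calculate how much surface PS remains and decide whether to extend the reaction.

The recovered fluorescence has two possible sources. One is probe bound to PS. The other is anything independent of PS, such as probe sticking nonspecifically to membranes. Write fluorescence per phospholipid as

S = B + kx,

where x is exposed PS, B is background, and k is a constant.

Untreated liposomes give U = B + kx₀, and treated ones give T = B + kx₁. The quantity wanted is x₁/x₀, but T/U keeps B in both numerator and denominator. Even complete conversion would leave a ratio of B/U. Using equal amounts of probe cannot cancel this term.

Liposomes without PS give Z = B. It follows that T − Z = kx₁ and U − Z = kx₀, so

**x₁/x₀ = (T − Z) / (U − Z).**

Everything therefore depends on measuring Z under matching conditions.

1. Make PS-free liposomes of the same size, replacing PS with PE to resemble the fully converted surface. A buffer blank would miss probe carried by membranes.

2. Incubate all three samples at the same probe and lipid concentrations in the same buffer. Including 0.1 M NaCl limits nonspecific binding but may not abolish it.

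3. Float them in parallel and determine fluorescence per phospholipid in each liposome peak.

4. Apply the formula to each independent batch and report the uncertainty, which grows as Z approaches U.

5. Compare T with both controls. If T matches Z, report no detectable exposed PS. If U and Z overlap, the measurement is uninformative.

If Z were 5% of U, about 37% of surface PS would remain, favouring a longer reaction. If Z were 35%, only about 8% would remain. A background borrowed from other membranes or buffers cannot settle which applies.

The derivation assumes constant B and a linear response. Neither is guaranteed, and she can check linearity with liposomes of known PS content.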